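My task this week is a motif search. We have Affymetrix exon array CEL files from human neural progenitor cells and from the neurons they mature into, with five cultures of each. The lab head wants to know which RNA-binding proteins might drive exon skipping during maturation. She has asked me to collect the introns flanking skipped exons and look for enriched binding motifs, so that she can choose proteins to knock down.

The motifs can only be as good as my set of skipped exons, and maturation changes the expression of many genes. If I paired PLIER exon values with IterPLIER gene values, the gene changes would be comparatively inflated. My "skipped" set would fill with ordinary exons from induced genes, and I could end up finding the sequence features of neuronal genes. Expression filters would not cure that.

I will therefore build both levels from the CEL files with RMA. After keeping detected, uniquely hybridizing exons in genes expressed at both stages, I will subtract log2 gene signal from log2 exon signal in each culture and compare stages. The difference in means is the splicing index.

No introns get extracted until I have plotted that index against log2 gene fold change and found it roughly flat. I also want both skipping and inclusion well represented among induced genes and among repressed ones. RMA removes this bias, but it is not known to call individual events more accurately, so I will confirm several by RT-PCR before we choose knockdowns.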